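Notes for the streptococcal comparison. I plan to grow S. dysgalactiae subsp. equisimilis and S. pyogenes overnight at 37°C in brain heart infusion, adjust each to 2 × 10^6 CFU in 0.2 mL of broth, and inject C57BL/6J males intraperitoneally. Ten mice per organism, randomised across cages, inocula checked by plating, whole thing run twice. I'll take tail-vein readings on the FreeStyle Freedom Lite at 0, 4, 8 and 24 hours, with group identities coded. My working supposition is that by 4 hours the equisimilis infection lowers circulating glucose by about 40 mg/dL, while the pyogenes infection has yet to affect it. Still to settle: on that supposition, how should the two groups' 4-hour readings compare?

The broth deserves attention first, because it is a nutrient as well as a carrier. Brain heart infusion contains about 2 g/L glucose, so 0.2 mL supplies at most 0.4 mg. Spread through roughly 5 mL of extracellular fluid, that would add about 8 mg/dL even if absorbed instantly, and it would be cleared well before 4 hours. Its peptides and any carried-over bacterial products may cause mild peritoneal inflammation, but both groups receive the same broth, and the overnight cultures are heavily diluted to reach this dose.

The strip responds to glucose through a dehydrogenase reaction, so other sugars, reducing substances or altered haematocrit could shift its reading. To hide a 40 mg/dL fall, however, an interferent would have to supply a signal equivalent to about 2 mM glucose in one group alone. Neither this volume of broth nor a few million bacteria could plausibly do that within 4 hours. Calibration for human blood may bias the absolute values, but should largely preserve the difference.

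Restraint, injection and tail sampling can raise glucose by tens of mg/dL, while daytime fasting can lower it. These effects are large enough to move both groups from baseline, but matched handling, food access and timing leave little reason for them to separate the groups.

On the stated supposition, the equisimilis group should read about 40 mg/dL below the pyogenes group at 4 hours. If the pyogenes mice remain near an illustrative 160 mg/dL, the equisimilis mice should be near 120 mg/dL, comfortably within the meter's range.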